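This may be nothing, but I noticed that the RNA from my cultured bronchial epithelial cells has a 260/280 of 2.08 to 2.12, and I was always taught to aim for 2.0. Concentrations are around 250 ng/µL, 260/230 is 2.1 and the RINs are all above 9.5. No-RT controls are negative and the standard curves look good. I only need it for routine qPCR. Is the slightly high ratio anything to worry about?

No, there is nothing to worry about. A 260/280 of 2.08 to 2.12 is normal for clean RNA. The figure of 2.0 is a rule of thumb, and the reading shifts a little with pH and the instrument, often sitting around 2.1 in Tris or TE. Protein contamination would push it down.

Your 260/230, RINs, no-RT controls and standard curves all say the RNA is in excellent shape, so further cleanup would only cost you material. Go ahead with your usual reverse transcription, using the same input for every sample. At 250 ng/µL, 2 µL gives you 500 ng, which suits a typical 20 µL reaction. Keep the rest in aliquots at −80°C.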